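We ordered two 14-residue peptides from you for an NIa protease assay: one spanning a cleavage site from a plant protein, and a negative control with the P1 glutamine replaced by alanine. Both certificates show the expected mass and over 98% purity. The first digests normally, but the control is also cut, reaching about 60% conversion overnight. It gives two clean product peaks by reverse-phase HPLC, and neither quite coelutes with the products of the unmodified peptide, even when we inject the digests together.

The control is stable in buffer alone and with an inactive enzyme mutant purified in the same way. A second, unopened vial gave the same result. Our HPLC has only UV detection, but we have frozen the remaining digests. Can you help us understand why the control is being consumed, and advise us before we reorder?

The most likely explanation is that NIa is cutting the control at a different bond, possibly at a site created by the alanine itself, so please hold off reordering until that cut is mapped.

Check whether P5, the fifth residue before the original cut, is valine. Plum pox and turnip mosaic NIa favour valine at P4 and a small residue at P1', so that valine and the new alanine may support a cut one residue upstream, even without glutamine. TEV protease has different preferences.

Cleavage at the original position would change the N-terminal product, which carries the alanine, but give the same C-terminal product from both peptides. Provided their terminal modifications match, one pair of peaks should therefore coelute. Since neither does, the cut has probably moved. Your buffer, inactive enzyme and second vial results argue against instability, a contaminating protease or a faulty vial.

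We suggest the following steps:

1. Send both frozen digests and some undigested control to a mass spectrometry facility for LC-MS. About 20 µL at 10 to 50 µM is usually ample. Include the sequences, terminal modifications and buffer composition, and ask them to retain the early eluting material, since short fragments can run with the salts.

2. Match the product masses to each possible cut. The two neutral masses should total the parent plus 18 Da, and MS/MS can resolve any ambiguity. A cut one residue upstream makes the N-terminal product 128 Da lighter and the C-terminal product 71 Da heavier than those of the unmodified peptide. Look also at other glutamines or glutamates. Cleavage at the original bond would instead give one unchanged product and one 57 Da lighter.

3. Redesign from the result. For the upstream cut, replace both the original P2 and P1 with alanine, which changes the shifted site's P1 too. If there is a second site elsewhere, keep the alanine and replace that site's P1 residue too, ideally also ordering a matched substrate with only the new change. If the original bond is still cut, add proline at P1'. Resistance is not guaranteed, so recheck the sequence for new sites and test a small batch first.

4. Meanwhile, try a shorter digest. Sample both peptides at 15, 30, 60, 120 and 240 minutes, quenching with TFA to about 0.5%. Your existing control may be perfectly usable if it remains essentially intact while the substrate gives a clear signal.

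If you cannot access mass spectrometry, collect the two product peaks for Edman sequencing, or coinject synthetic standards of the suspected fragments on your own HPLC.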